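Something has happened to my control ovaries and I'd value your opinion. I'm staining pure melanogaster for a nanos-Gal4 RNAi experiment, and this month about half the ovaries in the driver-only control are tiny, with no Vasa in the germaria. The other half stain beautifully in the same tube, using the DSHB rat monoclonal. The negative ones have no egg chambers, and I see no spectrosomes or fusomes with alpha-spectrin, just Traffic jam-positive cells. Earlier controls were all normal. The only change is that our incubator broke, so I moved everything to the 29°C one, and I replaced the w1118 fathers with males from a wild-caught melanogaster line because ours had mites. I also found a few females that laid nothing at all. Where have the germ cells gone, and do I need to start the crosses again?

This looks like P-M hybrid dysgenesis. Most wild melanogaster carry P elements, while most lab stocks lack them and so supply no protective maternal piRNAs. With wild fathers and driver mothers, P elements mobilise in the offspring's germline, and the DNA damage kills germ cells during development. The effect is strongest at 29°C and leaves just what you see: tiny ovaries with somatic cells only, and sterile females. The good ovaries in the same tube and the missing spectrosomes rule out a staining failure.

Yes, restart the crosses that had wild fathers, using clean w1118 or, better, the background control for your RNAi line. Don't use the normal-looking sisters, as they may have subtler damage. RNAi crosses without wild fathers should be unaffected, but need controls reared alongside them at the same temperature.

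To confirm, set up driver females with wild males, the reciprocal cross, and driver females with w1118 males, all at 29°C. Only the first should give many atrophied ovaries. If the w1118 cross does too, suspect heat or the driver, check the incubator's actual temperature and repeat at 25°C. A PCR for P element transposase sequence in the wild line gives quicker supporting evidence.

While waiting for replacements, you can rescue your own w1118 by transferring adults to fresh food every couple of days for several rounds, in quarantine.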